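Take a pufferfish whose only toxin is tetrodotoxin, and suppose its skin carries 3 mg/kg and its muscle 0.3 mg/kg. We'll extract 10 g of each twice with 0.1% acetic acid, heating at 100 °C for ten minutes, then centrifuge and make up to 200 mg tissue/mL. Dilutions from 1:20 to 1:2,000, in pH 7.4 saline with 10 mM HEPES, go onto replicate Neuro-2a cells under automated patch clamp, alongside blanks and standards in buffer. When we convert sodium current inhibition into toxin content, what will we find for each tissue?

Your 10 g portions start with 30 µg of tetrodotoxin in skin and 3 µg in muscle, and the first place to lose any is the extraction. The toxin is a small, very polar cation, so it enters dilute acid readily and has little reason to follow fat or stick to tubes. Some stays in the wet pellet, especially with gelatinous skin, and heating can convert a little to the weaker 4-epi and anhydro forms. However, it is fairly stable for ten minutes in weak acid, and the second extraction recovers most of the trapped liquid. I would expect losses of roughly 10 to 20%.

At full recovery, each 50 mL extract contains about 1.9 µM for skin or 190 nM for muscle. Your dilutions therefore span 94 to 0.94 nM and 9.4 to 0.094 nM, respectively. Neuro-2a sodium currents are predominantly toxin-sensitive, with half-block at roughly 5 to 15 nM, so both tissues are measurable.

Could other extracted material make the buffer standards misleading? Even at 1:20, you have only 10 mg tissue/mL, with much of the protein removed. Acetic acid is below 1 mM, which shifts the buffered pH by at most about 0.2 units and barely changes the toxin's charge. Tissue adds roughly 1 mM potassium, unimportant under voltage clamp, and too little calcium or magnesium to compete appreciably at the pore. A twofold error would require a twofold shift in apparent affinity, far beyond these effects. Spiking the 1:20 muscle extract would check the most exposed case.

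You should recover close to the true contents, probably slightly low: roughly 2.4 to 3 mg/kg for skin and 0.24 to 0.3 mg/kg for muscle, preserving the tenfold difference. Quantify skin at about 1:100 to 1:500 and muscle at 1:20 to 1:50, since the most dilute muscle samples will look like blanks.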